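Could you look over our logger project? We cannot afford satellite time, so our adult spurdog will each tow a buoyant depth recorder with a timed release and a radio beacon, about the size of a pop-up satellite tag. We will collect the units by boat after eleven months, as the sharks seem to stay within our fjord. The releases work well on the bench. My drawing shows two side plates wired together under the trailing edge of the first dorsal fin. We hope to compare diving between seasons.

Your recorder will pull on its mount much as a satellite tag does, so I would redraw the mount first. Under the trailing edge, both wires sit in thin muscle and can slowly cut their way out. Units could be adrift after six or seven months, long before you go listening for them.

1. Relocate the plates so that their front holes overlie the base of the first dorsal spine. Getting one wire into the cartilage there is the essential change.
2. Work out the needle path by dissecting an adult of comparable size. It must miss both the hard spine and the backbone.
3. On each shark, pass one hollow needle side to side through that firm cartilage, and another parallel to it through the muscle behind. Feed the wires through and fix the plates over silicone pads.
4. Use the shortest harness that keeps the float off the fin.

This anchor has only limited support, all from satellite tags. Scan for beacons throughout the deployment, and see whether any early floater has brought its plates along, which would suggest tissue failure.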